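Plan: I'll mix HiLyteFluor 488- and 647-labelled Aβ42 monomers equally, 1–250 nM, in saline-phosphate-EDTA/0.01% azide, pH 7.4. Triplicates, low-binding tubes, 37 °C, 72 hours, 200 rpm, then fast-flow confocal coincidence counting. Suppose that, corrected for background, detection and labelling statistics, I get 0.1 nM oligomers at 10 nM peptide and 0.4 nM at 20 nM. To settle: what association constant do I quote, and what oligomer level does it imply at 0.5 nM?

Doubling the peptide quadruples the oligomers, which is what I expect for weak association dominated by dimers. Only 2 to 4% of the peptide is assembled, leaving 9.8 and 19.2 nM monomer. Dividing oligomer by monomer squared gives 1.04 and 1.09 × 10⁶ M⁻¹.

Could I be looking at unfinished assembly? That would also be quadratic, so the agreement doesn't settle it. But at such low conversion, the approach to equilibrium is governed mainly by dissociation, and dilution hardly slows it. To miss equilibrium at 72 hours, dimers would need lifetimes of a day or more, implying an association rate of roughly 10 M⁻¹ s⁻¹ or less. That seems improbably slow for small, weakly bound oligomers.

I also wonder whether nominal concentration means the same thing across samples. A constant fractional loss to the tube would lower my apparent constant but cancel in the extrapolation. Saturable adsorption would not cancel, and could lower the real value at 0.5 nM. Low-binding tubes and matching constants give me no reason to impose a correction. Likewise, fibrils could cap free monomer towards 250 nM, so I would exclude any plateau from the fit, but the fourfold rise shows no such cap at 10 to 20 nM.

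I would quote an apparent association constant of about 1 × 10⁶ M⁻¹ for the labelled peptide in this buffer at 37 °C, equivalent to a dissociation constant near 1 µM. At 0.5 nM total peptide, it implies about 0.25 pM oligomers, containing roughly 0.1% of the peptide.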